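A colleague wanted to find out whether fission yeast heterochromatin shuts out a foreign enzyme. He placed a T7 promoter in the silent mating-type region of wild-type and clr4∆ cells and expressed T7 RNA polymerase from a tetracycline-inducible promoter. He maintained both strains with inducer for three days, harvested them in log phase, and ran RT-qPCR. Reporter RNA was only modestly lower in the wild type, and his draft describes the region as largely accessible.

Calling the region accessible could mistake slow escape for a weak barrier. His only harvest came after many generations of polymerase exposure. In budding yeast, silenced chromatin initially blocks T7 polymerase strongly, yet continuous induction can erase most of the apparent protection. Whether fission yeast behaves alike is uncertain, and his endpoint cannot settle it.

He should restart three cultures per strain from stocks that have never seen inducer, just as one would pre-grow a galactose-controlled strain in raffinose. After saving an untreated sample, he should induce and harvest at 0.5, 1, 2, 4 and 8 hours, keeping the cells in log phase. Using random-primed total RNA, he can then divide the mutant's reporter/control value by the wild type's at each harvest. Polymerase immunoblots and polymerase-free strains will cover unequal expression and background.

The paper should quote an early ratio, with its time, once the mutant signal is robust. A large ratio that later shrinks would indicate protection followed by leakage. A ratio that is small from the outset would support his draft.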